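Seeing small fibre diameters on a muscle MRI map, you might diagnose wasting. But if the analyst locked water's free diffusion rate at too high a value, the software had to crowd in extra barriers to match the scan. Normal fibres then come out thin.

You might similarly believe an NMR fit that says a peptide binds weakly. Yet requiring bound and free protein to lose signal at one rate, when the complex loses it faster, makes the fit undercount complexes. Both plausible answers are paying for an assumption elsewhere.

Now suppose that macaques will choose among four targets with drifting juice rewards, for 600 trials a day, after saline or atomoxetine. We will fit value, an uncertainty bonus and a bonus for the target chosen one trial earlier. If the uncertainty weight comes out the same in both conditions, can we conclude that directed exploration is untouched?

We too have locked a rate, by making the pull of a choice vanish after one trial, and a free parameter must pay if we're wrong. Instead of diameter or affinity, it will be the uncertainty weight, because lingering habits favour well-known targets. Weaker habits would raise that weight while weaker exploration lowered it. An unchanged number could conceal two changes, although in monkeys this remains a suspicion.

So before accepting the null, fit perseveration over the whole history. Keep a trace for every target, nudged by a fraction α towards one when chosen and towards zero otherwise. Give the drug separate effects on α, trace weight, exploration and choice noise. Compare Kalman uncertainty with the number of distinct rivals sampled since a target's last selection, which holds its own in humans. If α is near one in both conditions, the simple model stands. Otherwise, judge exploration from the trace model.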